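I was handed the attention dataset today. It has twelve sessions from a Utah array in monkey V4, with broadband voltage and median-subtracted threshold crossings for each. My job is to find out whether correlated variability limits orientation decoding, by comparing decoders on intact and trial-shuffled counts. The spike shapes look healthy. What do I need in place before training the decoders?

I should whiten the voltages across channels, then detect spikes again. Even with healthy shapes and the median removed, shared background can trigger simultaneous crossings, so my shuffle could partly measure artifacts.

From the filtered voltage's covariance EΛEᵀ, I'll build W = E(Λ + εI)^(−1/2)Eᵀ, with ε a small stabilizer. I'll exclude events beyond 3σ after whitening, rebuild W from the remaining unwhitened background, apply it throughout and threshold near −6σ.

The evidence is thin, so I'll confirm that excess coincidences within ±0.5 ms disappear while rates hold.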